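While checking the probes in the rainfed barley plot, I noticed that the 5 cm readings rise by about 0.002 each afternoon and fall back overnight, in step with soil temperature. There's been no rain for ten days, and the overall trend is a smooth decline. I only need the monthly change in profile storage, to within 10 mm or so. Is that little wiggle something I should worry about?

No, it's far too small to matter. If the 5 cm probe represents the top 100 mm of soil, 0.002 amounts to 0.2 mm of water, a fiftieth of your tolerance. Even across a full meter it would be only 2 mm, and the daily cycle fades quickly with depth.

A rise that follows soil temperature is the ordinary temperature sensitivity of a dielectric probe and the soil around it. The smooth decline underneath is just what you'd expect after ten dry days, so I wouldn't apply any correction.

For the monthly change, take a 24 hour mean at each depth on the first and last day, which averages out the wiggle. Multiply each difference by the thickness of its layer in millimeters, putting the boundaries halfway between probes, and add them up. Use the same day to end one month and start the next, so that the months sum to the seasonal change.

What matters more for your 10 mm target is whether the probes span the root zone, since barley can draw water from a meter or deeper. If the deepest probe barely changes over the month, you're covered. If it dries appreciably, report the result as storage change down to that depth.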